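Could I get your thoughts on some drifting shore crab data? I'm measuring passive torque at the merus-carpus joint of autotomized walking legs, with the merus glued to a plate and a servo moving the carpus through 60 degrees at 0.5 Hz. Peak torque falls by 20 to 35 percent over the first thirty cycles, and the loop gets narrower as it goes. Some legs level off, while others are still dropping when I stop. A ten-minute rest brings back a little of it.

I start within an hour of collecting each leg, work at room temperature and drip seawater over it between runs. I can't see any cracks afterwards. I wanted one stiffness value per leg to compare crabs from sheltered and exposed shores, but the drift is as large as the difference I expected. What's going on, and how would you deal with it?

Most of this is probably preconditioning, the normal softening of muscle and joint membrane under repeated stretch. Falling peaks, narrowing loops and partial recovery all fit. The legs that keep dropping may just need more cycles, but they could also be deteriorating at room temperature, or working loose, since glue holds poorly on wet cuticle and can creep without visible cracks. Overstretching is also possible if your sweep approaches the joint's limits.

Use a few spare legs to separate these. First film marks on the merus and plate, and on the carpus and servo arm. If either pair shifts, dry and roughen the cuticle before gluing, add a clamp, and check that the servo axis matches the hinge. Then run 100 cycles, comparing a fresh leg with one left for an extra hour. Lower starting torque or a failure to settle in the older legs suggests deterioration. If fresh legs settle at 30 degrees but not at 60, reduce the sweep.

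For the comparison, immerse the legs in seawater or crab saline at a fixed temperature near that of the shore, and standardize the time since autotomy. Centre the sweep on the same joint angle and give every leg the same number of conditioning cycles, enough that peak torque in your pilots changes by less than about 2 percent over ten cycles. Without pausing, record five more and take the slope over a fixed middle range, averaging loading and unloading. If they never quite settle, use the same cycle numbers for every leg and report the remaining drift.

Your existing data may be usable that way, using cycles 26 to 30 of each first run. Keep the percentage drop too, as it could differ between shores. Alternate crabs from the two shores, use the same leg pair, and account for leg size, since joint stiffness rises steeply with it.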